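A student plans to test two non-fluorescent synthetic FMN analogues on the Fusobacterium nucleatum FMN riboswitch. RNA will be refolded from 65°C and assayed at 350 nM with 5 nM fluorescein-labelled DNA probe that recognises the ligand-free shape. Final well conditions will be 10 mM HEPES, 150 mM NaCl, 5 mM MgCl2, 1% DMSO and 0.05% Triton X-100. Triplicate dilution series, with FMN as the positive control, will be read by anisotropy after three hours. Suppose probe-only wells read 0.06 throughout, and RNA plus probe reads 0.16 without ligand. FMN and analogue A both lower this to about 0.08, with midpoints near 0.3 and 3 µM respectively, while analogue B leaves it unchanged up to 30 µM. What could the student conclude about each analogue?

Free probe tumbles quickly and reads 0.06, while binding to RNA raises this to 0.16. A fall to 0.08 therefore represents loss of roughly 80% of the binding signal, as expected when ligand stabilises a shape that excludes the probe.

DMSO can affect folding and hybridisation, but 1% lowers duplex melting temperatures by less than about a degree and is constant across wells, so it cannot explain compound-specific curves. FMN's own fluorescence could lower anisotropy, but if it dominated, readings would keep falling below the free-probe value. The steady probe-only readings also argue against optical interference, and neither analogue fluoresces.

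The RNA concentration does limit the affinity comparison. Half-occupying 350 nM RNA takes about 175 nM ligand, so FMN's midpoint partly reflects titration of the RNA, and the midpoints are not dissociation constants.

The student can conclude that analogue A behaves as a riboswitch ligand, producing the same extent of probe displacement as FMN with about tenfold lower apparent potency, although the true affinity gap may be larger. Analogue B shows no detectable activity up to 30 µM, most likely because it binds weakly or not at all, though binding that leaves the probe site available would go unseen.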